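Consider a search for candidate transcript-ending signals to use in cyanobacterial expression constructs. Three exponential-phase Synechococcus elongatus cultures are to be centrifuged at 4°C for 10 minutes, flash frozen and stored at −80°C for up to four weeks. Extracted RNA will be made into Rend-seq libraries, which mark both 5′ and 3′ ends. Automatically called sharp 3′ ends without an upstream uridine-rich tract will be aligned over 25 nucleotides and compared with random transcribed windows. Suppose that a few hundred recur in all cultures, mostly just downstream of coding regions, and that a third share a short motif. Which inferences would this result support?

The natural reading is that these are reproducible 3′ ends of cellular transcripts, and that the motif is a candidate signal for forming or stabilising them without a uridine-rich tract. A third of a few hundred is roughly a hundred sites, which is ample to establish enrichment if the motif is uncommon in the random transcribed windows.

A contaminating ribonuclease could also produce sharp ends with a shared sequence, and could do so in every replicate. To explain this result, however, it would have to cut mainly just beyond coding regions. Common contaminants have little specificity: RNase A, for example, cuts after accessible pyrimidines. Such sites occur throughout messages, most of whose length is coding sequence, so the resulting ends would be numerous and largely inside genes. A cut in the tube would also leave a downstream fragment, tending to give an adjacent 5′ peak with continuing coverage, which Rend-seq would display. Flash freezing and a few weeks at −80°C give no particular reason to expect degradation. The concentration of ends just after genes makes contamination a poor explanation.

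The straightforward reading therefore holds. The result supports a reproducible class of S. elongatus transcript ends that lack the usual uridine tract, with a substantial subset associated with a common motif. Since Rend-seq maps the ends of accumulated RNA, these may be sites where polymerase releases the transcript or where cellular trimming stops, and either is a reasonable source of transcript-ending parts. The motif does not account for the other two thirds.

For the constructs, prioritise motif-bearing sites with strong peaks and large drops in downstream coverage, retaining their flanking sequence. Placing these between two reporters, with the motif intact or mutated, will show which ones limit downstream expression and whether the motif is responsible.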